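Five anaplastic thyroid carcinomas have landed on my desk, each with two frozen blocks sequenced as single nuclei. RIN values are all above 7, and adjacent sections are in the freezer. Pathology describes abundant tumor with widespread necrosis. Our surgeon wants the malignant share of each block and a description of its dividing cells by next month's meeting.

The natural first move is to drop nuclei over 5% mitochondrial RNA, since nuclei have no mitochondria. Here that could cost me most of a block. Cells dying in the patient can give high percentages despite good RNA, and may include the dividing tumor cells I need.

I will correct ambient RNA, remove doublets and begin with minimums of 500 UMIs and 300 genes. My limit for mitochondrial UMIs over total UMIs will be about 50%, with a table of what 5%, 10% and 20% would have taken. Next come SCTransform, regressing out that percentage, and unintegrated clustering. Any mitochondria-heavy cluster gets labeled and subclustered for lineage markers, MKI67, TOP2A and inferred copy number.

Our RINs are reassuring, but intact tissue is more convincing. I will request cleaved caspase-3 staining and spatial transcriptomics, looking for a mitochondria-heavy region with a distinct edge. I will keep what those support and remove low-complexity clusters lacking identity. Since 50% is only a lightly validated precedent, the surgeon gets results with and without these nuclei.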